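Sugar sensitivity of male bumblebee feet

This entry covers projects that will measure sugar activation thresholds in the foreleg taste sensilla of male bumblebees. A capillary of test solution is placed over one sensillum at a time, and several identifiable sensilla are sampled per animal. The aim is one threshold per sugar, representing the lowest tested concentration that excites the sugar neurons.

A threshold calculated straight from all reachable sensilla risks mixing water responses with sugar responses. On the galea of commercial Bombus terrestris audax workers, A-type sensilla 4–6 fire more to water than 1–3, and in practice sorting does not separate those spikes from the main sugar neuron's. Sensilla 1–3 are the default there. On male legs, assume neither equivalent positions nor the same quiet ones.

1. **Apply demineralised water to every position in a few males.** This step matters most, because it shows where background firing would enter your counts.

2. **Choose the positions and use them in every animal.** If some fire more to water, take the quiet ones. If all are similarly quiet, keep them all. Do not rely on blank subtraction or a position term to rescue active positions. Both assume a constant background, whereas on the worker galea lactose, xylose and mannose above about 10 mM shut the water firing down.

3. **Present water and a sugar series including 10, 100 and 1,000 mM.** Finish at 500 mM where solubility requires. Water stays in the series because a quiet sensillum is not necessarily silent.

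4. **Use 2 s contacts separated by at least 3 min.** Brief contacts and long rests limit adaptation.

5. **Band-pass filter at 300–2500 Hz and count from 0.1 to 1.1 s after the contact artefact.** This reduces drift and noise and gives every stimulus the same window, clear of the artefact.

6. **Fit a mixed model with concentration as a factor and bee as a random effect.** Recordings from one male are not independent.

7. **Test every concentration against water.** Firing alone does not demonstrate a response to sugar. Enter as the threshold the lowest concentration that exceeds water at post hoc p<0.05, and list the positions chosen in step 2 beside it.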